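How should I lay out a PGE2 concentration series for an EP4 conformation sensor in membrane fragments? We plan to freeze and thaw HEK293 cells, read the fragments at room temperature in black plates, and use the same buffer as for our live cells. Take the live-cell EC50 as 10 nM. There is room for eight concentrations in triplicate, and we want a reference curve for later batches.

Best answer: People usually worry first about a change in pH or salt, but your shared buffer takes care of that.

Notice instead that your only guide to dosing comes from a different preparation. A binding constant describes a protein in particular surroundings, and it can change when those are dismantled, even if the readout involves no amplification.

Prostanoid receptors can lose affinity when cells are broken, for reasons nobody knows. A series centred on 10 nM could then end while the response is still climbing. You would call the top point 100%, underestimate the EC50, and judge every later batch against a faulty reference. Results differ between laboratories, so check this in your own material.

Plan for an EC50 about 10 to 30 times higher in fragments, or 100 to 300 nM. Use 3, 10, 30, 100 and 300 nM, then 1, 3 and 10 µM, solubility permitting. That reaches 97% of maximum after a 30-fold shift and still brackets an unchanged EC50.

If you can spare a sample, first give it 100 nM and then a saturating dose. Divide the first response by the second to get f. With a Hill slope of one, the EC50 is 100 nM × (1 − f)/f, and you can recentre on that. Run intact cells alongside, and confirm a plateau in each preparation before normalizing.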